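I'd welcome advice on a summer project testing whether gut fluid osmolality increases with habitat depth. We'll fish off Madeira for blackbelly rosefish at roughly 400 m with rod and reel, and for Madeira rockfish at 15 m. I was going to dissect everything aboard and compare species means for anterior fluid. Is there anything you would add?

Add live holding for both species. Rosefish gut osmolality runs about 50% higher at landing than after recovery, when it matches plasma at around 330 mOsm. That alone could create your depth trend. Seawater entering during capture is the best current guess at why. Your shallow species needs its own check.

Keep the onboard dissections for comparison, and bring other fish into tanks at their habitat temperatures. Change the water daily and spread sampling over weeks until osmolality and ions hold steady. These are resting estimates, with no assurance that wild, feeding fish match them.

Next, take recovered fish fasted for the same time and put a non-absorbed tracer in their seawater. Sample some quietly and others right after towing, copying each species' retrieval time and warming.

Should towing have no effect, publish deck and recovered results together without naming a wild baseline. Should it bring extra tracer, more Na⁺ and less Mg²⁺, regard the onboard readings as influenced by capture and test your hypothesis on the recovered means.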